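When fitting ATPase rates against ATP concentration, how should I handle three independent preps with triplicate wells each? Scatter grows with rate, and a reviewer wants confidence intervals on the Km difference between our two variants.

Treat the prep as your replicate, so n is three per variant. Average the triplicates and fit each prep separately by nonlinear regression, weighting by 1/predicted rate squared if the standard deviation grows proportionally with rate.

Compare the log Km values with a t interval, paired if the variants were prepared side by side and Welch otherwise. Back-transforming gives the Km ratio and its 95% confidence interval. If the reviewer wants a difference in mM, do the same on the untransformed values.

Show all six estimates and expect wide intervals, since three pairs give a t multiplier of 4.30. A nonlinear mixed model is an alternative with more preps, but treating nine wells as independent would overstate your precision.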